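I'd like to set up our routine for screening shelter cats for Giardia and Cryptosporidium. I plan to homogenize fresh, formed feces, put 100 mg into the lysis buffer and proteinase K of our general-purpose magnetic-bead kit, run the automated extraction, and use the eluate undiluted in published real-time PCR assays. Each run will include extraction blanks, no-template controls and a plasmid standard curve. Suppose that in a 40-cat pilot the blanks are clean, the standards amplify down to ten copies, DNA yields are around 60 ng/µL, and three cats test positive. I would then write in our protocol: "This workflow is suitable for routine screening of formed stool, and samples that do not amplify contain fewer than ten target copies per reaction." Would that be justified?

The proposed sentence makes two claims, one about finding infected cats and one about what a negative reaction means. Clean blanks address contamination, and the standards show that the assays detect clean plasmid. Neither control, however, contains feces or an intact parasite.

Sample size does not look limiting. Assuming a 100 µL eluate and 5 µL per reaction, each well represents 5 mg of stool. A cat shedding 10,000 oocysts per gram would contribute 50 oocysts, or about a thousand copies of a ribosomal target, if all were recovered.

That margin depends on opening them. Cryptosporidium oocysts, and to a lesser degree Giardia cysts, resist detergent and proteinase K, and the plan includes no mechanical or freeze-thaw disruption. Magnetic beads capture DNA but do not grind cells. At 1% recovery, those thousand copies would become ten. The yield of 60 ng/µL offers no reassurance, because it is overwhelmingly bacterial and host DNA.

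The reaction itself could also fail. Each well would receive about 300 ng of DNA, plus any bile salts and polysaccharides that a general-purpose kit carries over. Inhibition varies between stools and can silence far more than ten copies, while standards in separate wells amplify perfectly. Without an internal control, an inhibited sample looks exactly like a negative one.

Could the three positives settle either concern? They show that detection is sometimes possible, but they could be the three heaviest shedders among ten infected cats. If all three were Giardia, they would say nothing about Cryptosporidium.

Neither claim would therefore be justified, and two additions are needed before adoption. First, add bead beating and verify recovery by spiking several negative stools with known, low numbers of intact cysts and oocysts, stating the detection limit per gram. Second, include a low-copy internal amplification control in every sample reaction, diluting and retesting when it is delayed. Negatives with a valid control should then be reported as "target not detected."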